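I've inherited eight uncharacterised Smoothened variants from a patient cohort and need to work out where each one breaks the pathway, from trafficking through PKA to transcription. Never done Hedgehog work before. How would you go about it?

I'd express tagged variants at low levels in Smo-null mouse fibroblasts, alongside wild type, empty vector and constitutively active SmoM2. Grow them to confluence and starve in 0.5% serum for 24 hours, since signalling needs cilia.

- Start with Gli1 qPCR after 24 hours of vehicle, 100 nM SAG or Sonic hedgehog, to identify losses and gains of function.
- Check abundance and ER exit by blotting with Endo H digestion.
- Measure ciliary accumulation by co-staining for ARL13B.
- For defective variants that reach cilia, test PKA inhibition with a ciliary reporter, then GLI3 processing by blot. Even inactive variants mutated in the PKA-binding motif can suppress the reporter. Evidence is mixed, so compare with mouse A635S, which weakens suppression, and test binding before ruling out this step.

The earliest failed step is your likely defect. Get the controls working first, and keep both agonists, because SAG can rescue variants that respond poorly to the natural ligand.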